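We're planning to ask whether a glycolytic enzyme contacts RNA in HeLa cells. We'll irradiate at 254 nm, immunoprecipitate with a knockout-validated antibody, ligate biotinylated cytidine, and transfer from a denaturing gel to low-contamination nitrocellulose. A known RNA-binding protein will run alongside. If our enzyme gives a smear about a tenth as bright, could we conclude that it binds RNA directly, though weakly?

Reviewers will think first of antibody specificity, which your knockout validation addresses. My hesitation is that you would be interpreting a small signal on a surface assumed to have no affinity of its own. Large surfaces can accumulate molecules without help from the intended binder, and that matters most when the true signal is faint. In receptor assays, the growth factor FGF1 can stick to bare capture beads, making an inactive receptor appear to work.

Your enzyme could be flattered in the same way. RNA carried through the purification might stay on the membrane without any covalent link, and you would report a contact that never existed.

You couldn't draw the conclusion yet. Non-crosslinked RNA remains on some nitrocellulose, by an unknown mechanism, at about 8% of a typical crosslinked signal and sometimes 20% or more. Your smear would fall in that range. Low contamination offers no protection, since such a product can retain more sample RNA. Input-normalised eCLIP profiles are generally little affected, but your claim rests on the image.

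Immunoprecipitate the enzyme from equal amounts of irradiated and unirradiated cells, and run them together. Compare the region above the protein at one unsaturated exposure, after subtracting local background. A ratio of about five or more would support crosslinking. If it is lower, repeat on another membrane product, where retained free RNA may diminish while true complexes should persist.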